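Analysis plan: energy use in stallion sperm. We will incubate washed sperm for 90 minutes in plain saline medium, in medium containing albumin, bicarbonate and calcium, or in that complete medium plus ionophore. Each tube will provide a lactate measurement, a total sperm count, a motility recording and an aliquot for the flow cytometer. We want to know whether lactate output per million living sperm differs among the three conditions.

The result depends on the denominator. In the complete medium, motile sperm stick head to head and are gated out, leaving a disproportionate share of dead cells. Staining and running unfixed sperm can understate viability by 20–30 percentage points. If a true 75% read as 50%, lactate per living cell would be inflated by half. Ionophore stops sperm and releases them from clumps, so the error would differ among conditions.

We will therefore label, fix and only then disperse the sperm, since dispersal damages living membranes. Incubations will be in darkness at room temperature.

1. Measure total motility separately.
2. Dilute about twentyfold to one million sperm/mL in 1 mL of Dulbecco's PBS with calcium and magnesium.
3. Add 1 µL of fixable red amine-reactive viability dye for 30 minutes.
4. Add 145 µL of 16% paraformaldehyde and refrigerate for six hours at most.
5. Centrifuge, resuspend in 1 mL of wash buffer (calcium- and magnesium-free PBS with 2 mg/mL BSA), and centrifuge again.
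6. Resuspend in 200 µL of 1% Triton X-100 for 10 minutes.
7. Add 800 µL of wash buffer, centrifuge, and resuspend in 133 µL of Accumax.
8. Add 10 µL of FITC-PSA (about 37.5 µg/mL final, titrated) for 10 minutes to label acrosomes.
9. Add 200 µL of Accumax and acquire.

Sperm dim for the viability dye count as intact. Percent intact minus percent motile should be near zero or positive, and a deficit well beyond four points will prompt a microscopic search for clumps. Once a tube passes, we will divide the lactate produced by the product of its intact fraction and its sperm count in millions, taken before incubation. Support for this preparation is limited to short incubations in few stallions, so we will check every donor.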